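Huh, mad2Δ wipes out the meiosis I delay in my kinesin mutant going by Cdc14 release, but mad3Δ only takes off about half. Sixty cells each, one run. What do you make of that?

It suggests the delay is at least partly checkpoint dependent, but my first suspicion for the difference is the marker. In meiosis I, mad2Δ cells often release Cdc14 before their kinetochores have even split at metaphase, whereas mad3Δ cells keep the normal order. Release can therefore call anaphase too early in the mad2Δ double and make a partial rescue look complete. The mechanism is unclear, so check in your strains by scoring anaphase I as abrupt loss of bulk Rec8. Until then, mad3Δ is the safer guide to the checkpoint's share.

Check the baseline too. Both deletions shorten metaphase I on their own, and that head start could mask a remaining delay if you're comparing with wild type. Compare each double with its own checkpoint single mutant. Run or clone variation comes next, since sixty cells describe one culture well but say nothing about reproducibility, and these strains readily pick up aneuploidy.

The difference could also be real. The two deletions aren't equivalent in yeast meiosis, with mad2Δ causing considerably more homolog nondisjunction, and Mad2 might restrain Cdc20 somewhat without Mad3. Bear in mind, though, that Cdc14 release is normally downstream of separase and also depends on the FEAR network, so the leftover delay could fall after APC/C activation.

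For now, plot the individual cells. A uniform intermediate shift suggests a weakened delay, whereas two populations suggest that some cells escape entirely. Check that "half" amounts to more than a frame or two, and that cells which released Cdc14 before kinetochore splitting, or never released it, weren't dropped.

Then run wild type, the three singles and both doubles side by side, ideally three times and with two independent isolates of each double. Image Rec8-GFP and Mtw1-tdTomato at intervals of five minutes or less, keeping tagged Cdc14 in another channel or strain. Time reclustering to splitting separately from splitting to Rec8 loss, since mad2Δ lengthens the first interval while shortening the second. If the doubles now match, the gap was probably the marker. If not, add tagged Pds1 if you can. If Pds1 persists in the mad3Δ double, APC/C is still being restrained, and I'd make the kinesin mad2Δ mad3Δ triple to see whether that requires Mad2. If Pds1 and Rec8 go on time but Cdc14 is late, look downstream at the release itself.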